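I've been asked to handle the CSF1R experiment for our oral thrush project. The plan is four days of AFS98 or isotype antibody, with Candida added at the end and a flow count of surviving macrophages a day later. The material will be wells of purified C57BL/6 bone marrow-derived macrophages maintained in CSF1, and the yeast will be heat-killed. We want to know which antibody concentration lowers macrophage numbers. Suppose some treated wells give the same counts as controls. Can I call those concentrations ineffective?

I would hesitate over that reading if I were counting cells from infected tongues. There, four days of blockade depletes Langerin⁺ dendritic cells while the Langerin⁻ macrophage-like total shows no clear fall, so a flat macrophage count can accompany a treatment that worked.

My cells, though, are purified macrophages in a dish. There is no Langerin⁺ dendritic cell population whose loss I could overlook, and no blood supply to deliver new cells. The number in each well reflects the survival and growth of what I plated, which is exactly what I've been asked to measure. An ordinary viable count is right.

I'll seed equal numbers, keep CSF1 constant, and pair each AFS98 concentration with matched isotype. All wells will get the same amount of yeast. I'll collect floating and attached cells together, add a viability dye and counting beads, and repeat with cultures from separate mice.

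Concentrations that leave counts at control levels go down as ineffective at lowering macrophage numbers. I'll take forward the lowest one that reproducibly gives the reduction we need.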